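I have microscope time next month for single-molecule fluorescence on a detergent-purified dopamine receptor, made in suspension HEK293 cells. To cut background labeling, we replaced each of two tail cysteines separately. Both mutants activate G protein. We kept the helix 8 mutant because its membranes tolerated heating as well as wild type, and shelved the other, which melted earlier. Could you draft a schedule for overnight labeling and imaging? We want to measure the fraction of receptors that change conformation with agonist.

Reserve the first two weeks for reopening the construct choice. Receptor that dies overnight could be counted as unresponsive to agonist, distorting the fraction you want. Your favorite may have lost a palmitate that matters only after extraction, while the shelved mutant may be nearly normal once purified. This reversal has been established too narrowly to predict for your receptor, so test it.

In week one, purify both mutants and wild type into imaging detergent with identical ligand and cholesteryl hemisuccinate. Warm them at about 40–42 °C, adjusting so that wild type visibly declines, and move timed aliquots onto ice. Rank them by A(t)/A(0), where A is G protein activation minus background.

In week two, submit protease digests of all three for tandem mass spectrometry. Ask the facility to skip reduction and alkylation and search for cysteine carrying 238.23 Da extra. The membrane curves cannot locate palmitate, and a negative search cannot exclude it. Retain any mapped site.

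In week three, rehearse the full labeling and imaging period with the best purified mutant, measuring activity before and after. Collect the agonist data once it passes.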